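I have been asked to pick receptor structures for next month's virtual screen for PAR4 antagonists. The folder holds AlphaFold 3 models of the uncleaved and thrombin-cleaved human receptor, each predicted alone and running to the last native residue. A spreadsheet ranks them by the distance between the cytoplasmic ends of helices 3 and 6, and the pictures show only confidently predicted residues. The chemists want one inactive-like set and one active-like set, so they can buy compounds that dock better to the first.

The purchase depends on those labels, so I need to know what opens the open models. No G protein was supplied, but the disordered C-terminal tail was. AlphaFold 3 can put it in the G protein cavity, where it may hold the helices apart like a partner. The pictures would hide that. Low pLDDT is no reassurance, and erasing the tail's atoms would leave the helices where they were built. I need new predictions without it.

1. I will display every residue, count models with tail in the cavity, and compare their widths with the rest. I have no established rate or displacement to rely on.

2. I will end the input just after helix 8, guided by related structures and the fall in pLDDT. This is the step that matters most. Helix 8 must still fold, and shifting the cut a few residues should change little.

3. Both forms get that same end. The uncleaved form starts after the signal peptide, and the other starts at the thrombin site. I will log N-terminal entry into the ligand pocket for both, since uncleaved forms can partly dock.

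4. I will run 20 seeds of five models, giving 100 per form.

5. I will measure Cα distances 3.50 to 6.36 and 5.58 to 8.47 in generic numbering, plus two across the ligand pocket. Each pair gets a two-dimensional histogram marked with experimental active and inactive structures of close relatives.

6. I will compare long and shortened inputs. Opening that vanishes points to the tail. Opening that stays could reflect N-terminal docking or training bias.

7. Only then will I compare the shortened forms and choose docking templates.

I should tell the chemists that the labels are hypotheses, that model counts are not equilibrium populations, and that hits need a functional assay.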